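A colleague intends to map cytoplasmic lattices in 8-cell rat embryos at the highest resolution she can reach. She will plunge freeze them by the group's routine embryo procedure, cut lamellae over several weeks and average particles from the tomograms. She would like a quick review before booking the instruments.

Routine freezing of whole embryos in 7.5% each of DMSO and ethylene glycol requires manual milling and limits particle numbers. In mice, dissociated blastomeres vitrify at 2.33% each, with more lamellae and clearer images. Dose possibly explains the clarity, but so might hardware and milling. For rats this needs checking. She should dissociate one batch, freeze at both doses, mill automatically, image under matched conditions, and judge ice and ribosome contrast blind. Crystals call for trying 3.5% each. If 2.33% is vitreous and consistently clearer, she should adopt it.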